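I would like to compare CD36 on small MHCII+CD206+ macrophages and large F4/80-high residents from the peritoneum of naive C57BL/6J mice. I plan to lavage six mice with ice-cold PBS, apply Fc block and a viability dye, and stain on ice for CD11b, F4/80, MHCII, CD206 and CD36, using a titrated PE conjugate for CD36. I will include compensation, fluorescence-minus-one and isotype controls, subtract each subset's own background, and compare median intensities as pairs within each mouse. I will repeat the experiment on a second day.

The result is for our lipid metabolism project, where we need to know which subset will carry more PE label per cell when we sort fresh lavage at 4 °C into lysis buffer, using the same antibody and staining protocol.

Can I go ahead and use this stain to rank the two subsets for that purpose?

Large peritoneal macrophages are more autofluorescent than the small ones, so some of their brightness in the PE channel will come from the cells themselves. That could distort a raw comparison, but you are subtracting each subset's own background, and the fluorescence-minus-one tube measures just that contribution. Their very bright F4/80 stain could also spill into the channel, which your compensation and the same tube account for. Dead cells, which soak up antibody, will be removed by the viability gate.

Size is the next thing I would think about. A large cell can carry more antibody simply because it has more membrane, even if its CD36 is no more densely packed. That would matter if you were claiming a difference in receptor density. You want label per cell, though, and the integrated PE signal from each cell reports that directly, so extra label on a larger surface belongs in your answer.

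Similar reasoning applies to what the antibody can reach. Some CD36 sits inside the cell, and bound lipid might obscure some of the surface pool, so the stain need not track total protein or fatty acid uptake. But any CD36 that is hidden in this experiment should be equally hidden on the day of the sort, since the antibody and protocol are the same. Binding through Fc receptors should be small after blocking, and your isotype will give you an indication of what remains.

Could the ranking change between staining and collection? In warm cells, I would wonder whether the two subsets internalized and degraded the conjugate at different rates. Yours stay cold from lavage through sorting and go straight into lysis buffer, which leaves little opportunity for that. Pairing within each mouse takes care of much of the variation between animals and tubes, and the second day will show whether the order holds with a fresh preparation.

So yes, go ahead as planned. You are measuring the very quantity you need under the conditions in which you will use it, and I am confident that a consistent difference will tell you which subset carries more PE into the sort.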